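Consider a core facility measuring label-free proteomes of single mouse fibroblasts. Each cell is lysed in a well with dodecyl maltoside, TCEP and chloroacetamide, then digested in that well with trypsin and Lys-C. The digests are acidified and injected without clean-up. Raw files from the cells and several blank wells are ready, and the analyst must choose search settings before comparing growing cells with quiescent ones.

Search settings must describe the chemistry that the sample underwent. One-well protocols sometimes omit both reduction and alkylation to limit handling, and cysteine peptides then go unidentified because they remain in disulfides or oxidize. In such protocols, about 1 mM dithiothreitol in the master mix, followed by prompt acidification and a search for unmodified cysteine, can recover them. Experience with that remedy is mixed, so it should be checked against untreated wells.

These fibroblasts, however, received TCEP and chloroacetamide. The first reduces disulfides, and the second caps the resulting thiols. The cysteines are already protected, and the conventional search is correct.

1. Load the mouse protein database together with common contaminants, including both proteases.
2. Specify cleavage after lysine and arginine, allowing one or two missed cleavages according to the facility's usual practice.
3. Keep carbamidomethylation of cysteine as a fixed modification of +57.021 Da. This is the setting that matters most here, because searching for unmodified cysteine would assign the wrong mass to every capped peptide.
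4. Allow methionine oxidation and protein N-terminal acetylation as variable modifications if these are standard in the pipeline, and use mass tolerances suited to the instrument.
5. Filter precursor and protein identifications to a 1% false discovery rate.
6. Review the routine quality measures, including identifications per cell, missed cleavages, signal in the blanks and drift over the injection sequence. Exclude failed wells by the same criteria in both groups.
7. Normalize the protein quantities and compare growing with quiescent cells, taking account of cell size and preparation batch.

The preparation needs no additional reducing agent, and the samples do not need to be rerun. Because the caps are covalent, protection of the cysteines does not depend on the acid in the wells. The analyst can proceed with the facility's normal workflow.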